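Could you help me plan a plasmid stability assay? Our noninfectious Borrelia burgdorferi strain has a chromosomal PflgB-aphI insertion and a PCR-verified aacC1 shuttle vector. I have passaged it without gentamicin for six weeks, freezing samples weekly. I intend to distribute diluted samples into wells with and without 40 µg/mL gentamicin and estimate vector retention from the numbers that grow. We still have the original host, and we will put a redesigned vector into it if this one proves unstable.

Score retention with at least 80 µg/mL gentamicin, after confirming that your dose stops the original host. Cells that lose the vector still have PflgB-aphI, which can shift their minimum inhibitory concentration (MIC) from around 20 to around 80 µg/mL. At 40 they could count as carriers, making an unstable vector look stable.

1. Thaw the host, the verified vector carrier, and an unmarked strain.
2. In duplicate, combine 100 µL of culture at 20,000 cells/mL with 100 µL of double-strength gentamicin, giving twofold steps from 10 to 640 µg/mL. Include drug-free wells.
3. Hold at 34°C in 5% CO2 for at least four days, then examine five dark-field views per well. One motile cell means growth.
4. Read the color several days afterward. The lowest concentration still red and free of motile cells is the MIC.
5. Try twice the host's MIC, provided carriers tolerate considerably more. This margin has not been validated, so include host-only wells and check some positive wells by PCR.

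Use the same checked dose when introducing the redesigned vector.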